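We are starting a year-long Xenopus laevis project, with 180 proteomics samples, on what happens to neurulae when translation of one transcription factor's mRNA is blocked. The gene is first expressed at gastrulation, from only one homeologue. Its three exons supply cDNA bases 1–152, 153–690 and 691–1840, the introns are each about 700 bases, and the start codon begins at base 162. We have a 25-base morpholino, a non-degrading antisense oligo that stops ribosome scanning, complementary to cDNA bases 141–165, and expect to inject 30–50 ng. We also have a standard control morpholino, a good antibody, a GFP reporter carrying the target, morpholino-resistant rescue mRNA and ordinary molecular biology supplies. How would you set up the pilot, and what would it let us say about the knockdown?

My first thought is to titrate the morpholino, show protein loss and rescue the phenotype. Calling that a translation block assumes the message stays intact, so I should check where the oligo sits. Bases 141–165 cover the last twelve bases of exon 1 and the first thirteen of exon 2, including the start codon. The full site therefore exists only after splicing, and should block scanning well.

Does that leave the precursor safe? A maternal message would already be spliced, but this gene starts at gastrulation, so every transcript is processed with morpholino present, and morpholinos enter nuclei. One half-site abuts the donor of intron 1 and the other abuts its acceptor. I would ordinarily dismiss matches so short. However, 30–50 ng is roughly four to six picomoles in about a microlitre, giving micromolar oligo in an embryo growing near room temperature. Partial pairing could plausibly obstruct splicing under those conditions. That is a real risk, though I cannot call it the likeliest outcome.

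Would my controls notice? Skipping exon 2 removes the start codon, and retaining intron 1 would probably spoil the leader, so the antibody could show loss either way. The reporter would still be silenced, the intronless rescue would still work, and the standard control would look clean. Meanwhile, we could spend 180 samples studying mis-spliced or decaying RNA, possibly with its own downstream effects.

So I would inject 10, 20, 30 and 50 ng across three clutches, with uninjected and control morpholino siblings, and assess protein, reporter silencing and rescue. The addition that matters is RT-PCR of the endogenous RNA at gastrula and neurula stages. Primers in exons 1 and 3 would reveal skipping as a product 538 bases shorter and retention as one about 700 longer. I would quantify the correctly spliced message too, since aberrant forms may decay.

I will commit to the lowest dose giving rescuable protein loss with normally spliced, undiminished RNA, which would support a translation block without excluding every off-target effect. If every effective dose disturbs the RNA, I can claim only protein depletion, and would retarget within exon 1, away from the junction, before starting proteomics.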